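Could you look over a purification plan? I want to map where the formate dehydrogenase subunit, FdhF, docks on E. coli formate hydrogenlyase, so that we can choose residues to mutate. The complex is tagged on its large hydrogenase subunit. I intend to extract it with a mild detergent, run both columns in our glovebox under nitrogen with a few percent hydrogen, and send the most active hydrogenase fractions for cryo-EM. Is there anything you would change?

Move the purification onto the open bench. Under hydrogen you will get a very active hydrogenase with essentially no FdhF attached, and my bet is that the complex loosens its grip when reduced. In air, a fraction keeps FdhF, enough to map the contacts. You pay with an impaired [NiFe] site and about 20-fold less hydrogen uptake, so save the glovebox for activity or active-site work. Choose fractions by a co-eluting 80 kDa band, confirmed by mass spectrometry, and pick your residues from that air-exposed structure.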